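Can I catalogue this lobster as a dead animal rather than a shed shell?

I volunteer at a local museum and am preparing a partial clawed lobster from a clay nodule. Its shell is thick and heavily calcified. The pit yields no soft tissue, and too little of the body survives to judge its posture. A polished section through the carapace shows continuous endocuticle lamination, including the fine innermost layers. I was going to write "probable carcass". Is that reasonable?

Best answer: Yes, that is a reasonable label. Decapods resorb inner cuticle before shedding, so intact inner laminae in a lobster favour an animal that died in its shell.

The reasoning breaks down in thin-shelled prawns, whose moults can keep even the finest laminae and look just like carcasses in section. For those animals, lamination would not justify even "probable", and you would need evidence from muscle and the way the body came apart. You have a thick, heavily calcified lobster, which is the kind of animal the criterion was developed on, so go ahead.

Photograph the section, note where on the carapace it was cut, and enter "probable carcass, based on intact inner endocuticle lamination". Your polished surface suits the purpose, since layers can separate along a rough break.

Do keep the word "probable", because the criterion rests on limited material even in lobsters. If the pit ever yields a clear moult of the same species, a section from the matching position would be a useful check.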